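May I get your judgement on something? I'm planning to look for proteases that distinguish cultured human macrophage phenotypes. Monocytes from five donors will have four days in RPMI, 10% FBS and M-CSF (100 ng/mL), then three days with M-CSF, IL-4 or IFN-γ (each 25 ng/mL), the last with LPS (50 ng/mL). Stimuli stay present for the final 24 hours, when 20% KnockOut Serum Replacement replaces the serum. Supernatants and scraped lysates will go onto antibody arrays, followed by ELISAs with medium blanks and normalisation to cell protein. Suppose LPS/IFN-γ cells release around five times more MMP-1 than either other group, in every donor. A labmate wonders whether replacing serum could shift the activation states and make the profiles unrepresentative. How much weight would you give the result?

Your labmate is right that changing medium can affect macrophages, since the replacement removes serum factors and supplies abundant insulin and lipid-rich albumin. However, the cells have already had two days of polarisation, the stimuli remain present, and every group gets the same change. Losing serum LPS-binding protein could weaken stimulation, but 50 ng/mL is a substantial dose, and weaker signalling would more likely shrink your difference. To create the result, the switch would have to favour one group fivefold in every donor. Modest shifts are much more plausible, and MMP-1 induction fits inflammatory activation. Removing serum also reduces interference from protease-binding proteins such as α2-macroglobulin.

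Normalisation could inflate the ratio if LPS/IFN-γ cells died or detached late, but explaining all of it would require losing roughly 80% of their protein. That would be obvious in the wells and protein readings.

I would give the result considerable weight. Confirmed by ELISA across five donors, it is good evidence that MMP-1 release distinguishes LPS/IFN-γ macrophages from your other two cultured phenotypes, and I would keep the medium change. Describe it as released MMP-1 protein, since these assays do not establish enzyme activity.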